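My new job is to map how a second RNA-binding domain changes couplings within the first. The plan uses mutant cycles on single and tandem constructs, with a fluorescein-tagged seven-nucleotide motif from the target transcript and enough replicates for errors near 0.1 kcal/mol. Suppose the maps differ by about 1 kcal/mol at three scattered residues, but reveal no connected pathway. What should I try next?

Most people would suspect noise, but those gaps would be several times the propagated error. What catches my attention is that every number would rest on one clipped, tagged piece of the real partner. Cycles report on the assembly actually in the cuvette, and its ligand contributes along with its protein.

If I made more mutants to join up the three residues, I might spend months tracing a route found only with this oligonucleotide. In protein–peptide work, strong couplings in a multidomain construct can disappear when the ligand is lengthened, despite nearly unchanged affinity. That evidence is narrow and unexplained, so for RNA it's only a suspicion.

My next experiment should test it. I'll extend the motif with its own transcript sequence, checking that I introduce no hairpin or second site, and keep the same base substitution. Then I'll repeat the three cycles, plus a few near-zero ones, in both constructs. Persistent differences would support a role for the second domain with both RNAs. Any that fade I'll report as specific to the short RNA's complex, and I'll use competition with unlabeled RNAs of both lengths to distinguish length from dye position.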